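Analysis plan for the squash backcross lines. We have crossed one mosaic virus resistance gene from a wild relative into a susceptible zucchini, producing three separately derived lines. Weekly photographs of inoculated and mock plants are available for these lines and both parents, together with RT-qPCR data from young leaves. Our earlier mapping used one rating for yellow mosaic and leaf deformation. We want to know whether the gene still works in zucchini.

A quick verdict from the old rating could wrongly declare the gene ineffective, because one stubborn symptom can mask relief of another and a tenfold drop in virus. We will therefore grade mosaic and deformation separately, from 1 to 5, blind and against mocks. Each will be compared with the susceptible parent by Mann–Whitney test, corrected for multiplicity. Fold reduction will be that parent's viral load divided by the line's. Reproducibly less virus and at least one milder symptom across lines will count as resistance, even if the wild parent looks much healthier.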